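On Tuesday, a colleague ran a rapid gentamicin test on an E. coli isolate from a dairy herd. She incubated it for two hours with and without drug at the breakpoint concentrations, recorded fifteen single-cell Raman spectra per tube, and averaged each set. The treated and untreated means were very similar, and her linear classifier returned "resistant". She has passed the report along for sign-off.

Review: Similar means do not establish resistance. Genticamin near its minimum inhibitory concentration can push susceptible cells towards opposite ends of one signature, leaving others in the centre. This flattens averages and defeats linear boundaries.

Reanalyse the individual spectra, each minus Tuesday's control mean. Score them with a radial-kernel support vector machine trained on equivalent differences from untreated and inhibited susceptible cells. Report resistance only if most cells read as unaffected at the resistant breakpoint. Since validation of this approach is still limited, confirm the call by broth dilution.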